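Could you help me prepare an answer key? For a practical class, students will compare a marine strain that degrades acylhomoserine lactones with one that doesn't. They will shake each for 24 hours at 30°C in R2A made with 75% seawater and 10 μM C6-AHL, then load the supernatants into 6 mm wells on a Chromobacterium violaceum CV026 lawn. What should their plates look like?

Your students will be inferring activity from something that fails to appear, after the test compound has spent a day in a complex liquid. A readout like that cannot tell who was responsible. If the liquid can silence the signal by itself, active and inactive samples look the same.

Here the signal is CV026's purple halo, and the liquid is your growth medium. Expect both wells to lack a halo, leading the class to call both strains degraders. Seawater-based R2A can abolish the response to 10 μM C6-AHL with no cells present, as can seawater casamino acids medium. The reason is unknown, so I wouldn't count on added buffer to fix it.

Keep the R2A for growing the strains. Have students spin 0.5 mL at 7,000 × g for 5 minutes, wash once in phosphate-buffered saline (PBS), and resuspend in 0.5 mL of PBS with 10 μM C6-AHL for the incubation. Include a tube of the same solution without cells, and rehearse it all beforehand. Your key should then show purple around the cell-free and inactive samples, and little or none around the degrader.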